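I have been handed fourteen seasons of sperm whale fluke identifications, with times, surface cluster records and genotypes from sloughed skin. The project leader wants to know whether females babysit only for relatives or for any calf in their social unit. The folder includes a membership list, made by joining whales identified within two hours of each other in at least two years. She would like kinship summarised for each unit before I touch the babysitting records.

Everything depends on that list, and its links never expire. If two units gradually merged, it will treat them as one from the start. I would probably underestimate relatedness within units, and count females as declining to babysit calves they hardly met. Looking for a single bridging whale won't protect me, because a merger creates many links. I need to see each year first.

1. I'll rebuild the list without genotypes and treat it as provisional.

2. For each unit and well-observed year, I'll calculate half-weight indices, 2x/(a+b). Here x counts days a pair shared a coordinated cluster, within about 40 metres, and a and b count days each was identified.

3. I'll divide each yearly network by eigenvector-based modularity. Values above roughly 0.3 suggest subdivision, and whales with absolute eigenvector values below 0.1 are uncertainly placed.

4. I'll tabulate the subsets' days together and apart by year. This is the deciding step. A sustained rise from separation to near-constant company means keeping the original units and dating their merger. Fluctuation means one unit with labelled modules. No validated cutoff separates these, so I'll run the kinship tests pooled and split.

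5. I'll test relatedness against shared membership by matrix permutation.

6. Where all of a unit's adult females are genotyped, I'll test relatedness against periods in the same cluster divided by periods when both whales were identified. I'll run permutations with two-hour and daily periods, treat zero denominators as missing, and drop pairs of mothers and dependent calves while keeping the calves' other pairs. Small units will offer little power.

7. I'll compare modules with genetic mother-offspring clusters, since separate matrilines could drive a correlation, and repeat any between-unit test without merging pairs.

Sparse years cannot demonstrate cohesion, and the evidence is too thin to say how common mergers are. Once my yearly tables show who was around each calf, I can turn to babysitting.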